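When synthetic peptides are digested with purified 20S constitutive proteasome and analyzed by mass spectrometry, about half of the unique products retaining an original substrate end are assigned as spliced, against roughly one in eight internal products. Pooling the two classes therefore makes short substrates overstate the splicing expected from proteins.

Although longer substrates offer more possible pairings, their spliced share tends to be lower. Expect nearly half at around 15–20 residues and about a fifth at 25–45, though sequence differences may contribute. Whole proteins give roughly a tenth to an eighth. These shares count distinct sequences and do not measure molar yield or HLA presentation.

One possible explanation is that end fragments need only one cut, so they accumulate and feed splicing. Non-spliced terminal products are indeed more abundant than their internal counterparts, but spliced ones are not. Part of the gap could instead come from using different minimum lengths to identify spliced and non-spliced products.

Synthesis impurities can mimic splicing, because the proteasome cuts faulty precursors into peptides that look spliced. This is a particular risk with hydrophobic substrates, though its effect on the overall share is not established. Subtract products found in enzyme-free incubations, but remember that this control misses peptides the proteasome cuts from impurities. Also search the undigested substrate for faulty precursors, especially deletions, and exclude products sharing their junctions. Confirm key products with independently synthesized substrate, since these false products become undetectable in a batch free of the responsible impurity.

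After this cleanup, a pooled share is still right when the short peptide is itself the substrate of interest, or when terminal products are too few to move the total. Otherwise, separate the classes. Doing so costs little, so do it with other proteasome types too, where the pattern is not established.

For splice-site preferences, one way to avoid the influence of artificial ends is to use only internal products, which costs about 70% of spliced identifications across a mix of substrates of roughly 15–45 residues. Even then, do not extrapolate the distances between splice partners to proteins, where they differ.

For every substrate, apply the same minimum length, such as eight residues, to all cleaned products. Call a product terminal if it contains the substrate's first or last residue, in either splice partner, and call the rest internal. Then calculate and report the spliced share of each class separately, and compare substrates class by class using your own values.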